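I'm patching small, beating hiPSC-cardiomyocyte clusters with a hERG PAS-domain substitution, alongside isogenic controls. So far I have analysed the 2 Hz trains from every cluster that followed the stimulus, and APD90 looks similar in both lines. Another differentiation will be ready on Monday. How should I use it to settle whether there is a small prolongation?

Give spontaneous APD90 equal standing with paced APD90, and correct for two tests. Your present comparison can miss prolongation twice over. Clusters with long action potentials are the likeliest to fail at 2 Hz. Stimuli also probably cut off the late-diastolic drift through which altered hERG gating affects the next beat.

On Monday, begin each recording with 1–2 minutes of free beating and no holding current. Then pace for about a minute at 1 Hz, or the slowest rate controlling both lines, with 3 ms pulses at 1.2–1.3 times threshold. Go slower where possible, and report capture at every rate.

From ten or more consecutive stable beats per mode, extract APD90, APD20, cycle length, maximum upstroke velocity and the voltage just before the upstroke or stimulus. Maximum diastolic potential alone can miss the change.

If mutant APD is longer only during free beating, check whether those clusters beat more slowly, and if so compare overlapping cycle lengths. A depolarised take-off that normalises with pacing, a slower upstroke and a longer APD20 point towards diastole. That explanation remains tentative, so check hERG deactivation too.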